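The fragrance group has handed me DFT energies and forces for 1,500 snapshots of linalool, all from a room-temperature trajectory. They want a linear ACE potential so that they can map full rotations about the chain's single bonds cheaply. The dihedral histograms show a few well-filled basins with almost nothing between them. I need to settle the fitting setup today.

Those rotations cross unsampled ground, so my energy reference will affect their shape. ACE's interaction terms vanish as atoms separate. If I subtract the mean energy, I declare loose atoms as stable as linalool, and a missing barrier can become an unphysical drop with every bond intact.

I'll compute ground-spin-state isolated-atom energies E0(Z) with the same DFT settings, fix the one-body terms to them, and fit forces alongside total energies minus the summed atomic energies, without centering or an intercept. Test errors may worsen slightly. Direct evidence is limited, so I'll check a complete rotation against DFT.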